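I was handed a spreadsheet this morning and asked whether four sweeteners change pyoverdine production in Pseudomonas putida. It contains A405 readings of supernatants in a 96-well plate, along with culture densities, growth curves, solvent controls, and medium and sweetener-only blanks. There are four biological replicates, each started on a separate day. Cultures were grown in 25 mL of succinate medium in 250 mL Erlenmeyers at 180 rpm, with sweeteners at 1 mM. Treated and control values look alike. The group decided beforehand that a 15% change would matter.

A flat pyoverdine result from a plate makes me ask where the cells grew. When they grow in wells, oxygen can run short, the controls may make little pigment, and an inhibitor can pass unnoticed. That would call for a retest in well-aerated flasks.

These cells, though, grew in shaken flasks at one-tenth fill. The plate only held supernatant for reading, so it could not have limited production. I have no reason to regrow anything, and the ordinary analysis applies.

1. I will check the growth curves to confirm that the sweeteners left growth normal and that samples came from comparable phases.

2. I will subtract the matching blank from every A405 reading, using the sweetener-only blanks for treated samples, and divide by the density of the source culture.

3. For each sweetener on each day, I will calculate R = normalized treated signal / normalized control signal. Any repeat wells from one flask get averaged first, since they are not independent cultures.

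4. I will take the natural logs of the four ratios and find their mean and standard deviation, s. The 95% interval is the mean ± 3.18 × s/√4. Exponentiating the mean and limits returns them to the ratio scale, and percent reduction is 100 × (1 − R).

5. I will compare each interval with the agreed range of 0.85 to 1.15. An interval wholly inside supports no substantial effect, and one wholly outside shows a meaningful change. One that crosses a boundary leaves the question open and may need more replicates.

If all four fall inside, I will report that these sweeteners had no substantial effect on pyoverdine in this strain at 1 mM, in succinate medium in shaken flasks. I will include the fill volume, shaking speed, and intervals, and send the report off.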